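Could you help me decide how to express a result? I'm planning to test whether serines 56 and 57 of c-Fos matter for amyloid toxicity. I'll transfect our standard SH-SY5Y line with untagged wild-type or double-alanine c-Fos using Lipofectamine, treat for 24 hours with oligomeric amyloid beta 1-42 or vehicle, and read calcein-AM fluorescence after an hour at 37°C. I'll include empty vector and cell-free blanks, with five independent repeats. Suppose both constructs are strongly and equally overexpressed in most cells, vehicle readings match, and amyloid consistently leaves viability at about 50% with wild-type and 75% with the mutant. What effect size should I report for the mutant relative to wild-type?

Calcein-AM becomes fluorescent when esterases cleave it inside intact cells, so the blank-subtracted signal, relative to each construct's vehicle control, tracks the surviving population. Those cells also make their own modifiable c-Fos, but that background is shared by both groups and should be small beside strong, equal overexpression in most cells. If anything, it would slightly narrow the gap.

Report that the mutant raises viability by 25 percentage points, from 50% to 75%. Equivalently, it halves the amyloid-induced loss of viability, from 50% to 25%. Give the mean paired difference and its 95% confidence interval across your five repeats, and show the empty vector result alongside.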